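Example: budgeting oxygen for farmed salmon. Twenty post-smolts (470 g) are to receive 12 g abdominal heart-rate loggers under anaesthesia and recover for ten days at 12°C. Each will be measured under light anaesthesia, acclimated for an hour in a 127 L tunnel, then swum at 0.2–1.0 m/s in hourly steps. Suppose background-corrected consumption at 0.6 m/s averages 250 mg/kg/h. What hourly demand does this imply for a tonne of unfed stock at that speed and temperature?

Let's put the scaling on the board first. We multiply 250 mg/kg/h by 1,000 kg and get 250 g of oxygen per hour. Then we ask whether these fish can stand in for ordinary stock.

We might worry about the logger, since extra weight and a healing wound can make swimming more costly. At 12 g in 470 g, it is about 2.6% of body mass. It sits inside the abdomen, adding almost no drag, and the swim bladder can offset its submerged weight if the fish can gulp air during recovery. Ten days at 12°C won't complete healing, but should clear most of the acute surgical response. For a fish roughly 35 cm long, 0.6 m/s is about 1.7 body lengths per second, a sustainable pace. We would expect a penalty of perhaps a few percent, whereas it would take something like 20% to alter a working budget.

Next we look at the single hour of acclimation, which is short after handling and anaesthesia and probably inflates the slowest readings. With increments of 0.2 m/s, however, we measure 0.6 m/s some three to four hours after handling. The anaesthesia was light, the fish were not exhausted, and steady swimming tends to settle salmon. Some excess may remain, nudging our figure upwards, but it matters much more for estimating resting metabolism than for this speed.

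Finally, is the tunnel too large for a clear signal? One fish uses about 118 mg/h, lowering oxygen in 127 L by roughly 0.9 mg/L per hour. We can readily measure that over a closed period of 15 to 20 minutes.

So we budget about 250 g of oxygen per tonne per hour for unfed salmon of this size at 0.6 m/s and 12°C. That is what the fish consume, so feeding and oxygen transfer losses need their own allowances.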